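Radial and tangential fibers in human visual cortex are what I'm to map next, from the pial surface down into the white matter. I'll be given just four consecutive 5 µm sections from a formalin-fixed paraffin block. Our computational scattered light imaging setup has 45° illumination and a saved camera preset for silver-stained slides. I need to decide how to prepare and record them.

Any preparation I choose will also decide what lies between the fibers. Since light is deflected at changes in refractive index, that material is part of the optics, and discarding it as background may discard signal too.

Here it starts out as paraffin, which probably sharpens the contrast around even unmyelinated fibers. Take it out with xylene and white matter still reads well, but gray matter directions become indistinguishable from noise. Silver or another stain would restore only some. I could end up underreporting cortical fibers, reassured by the good map beneath them. The evidence for this is slight, but I can always stain later, and I have no sections to spare.

All four will be scanned in their wax first, where both gray and white matter yield orientations. I'll dry them below the melting point, clean the glass and use no solvents. The silver preset may saturate on such bright specimens, so I'll set a new exposure and keep it for all 24 angles, 15° apart. Each image gets divided by its blurred, normalized diffuser image. The wax stays until I've checked that cortical peak pairs are clear and their directions carry over from section to section.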